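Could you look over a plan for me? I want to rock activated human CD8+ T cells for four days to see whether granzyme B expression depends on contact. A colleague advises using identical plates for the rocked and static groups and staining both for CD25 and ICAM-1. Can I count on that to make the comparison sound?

You can count on it to remove plate format as a difference and show whether rocking shifts those markers, though it won't separate motion from contact. Both can fall in rocked human CD4+ cells despite IL-2, and labs' results vary, so follow the advice for your CD8+ cells. Match volume, density and feeding too. Starting with about three donors, calculate log2(rocked / static) from each marker's live-cell intensity. If both stay level in your final set, keep the comparison. Otherwise, report that granzyme differences may reflect agitation and cell state besides contact.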